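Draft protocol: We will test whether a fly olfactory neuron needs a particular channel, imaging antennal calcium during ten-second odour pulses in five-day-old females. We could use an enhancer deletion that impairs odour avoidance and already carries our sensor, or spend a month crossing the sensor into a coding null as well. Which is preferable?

Comments: The quicker route trusts altered regulation to deliver zero, but expression can persist unnoticed. A tetracycline switch that is tight in E. coli can run almost fully on in Pseudomonas putida, possibly from insufficient repressor.

Should your enhancer mutant retain channels, they could look dispensable. That is only a suspicion in flies, but in the worm neuron AFD, the late CO2 rise grows in a tax-2 promoter mutant and vanishes in the null, for reasons unknown. Take the second route:

1. Image both alleles beside wild type.
2. Score each response phase separately, since even the worm null keeps part of its response.
3. Check sensor brightness. The worm null dims gcy-8-driven sensors; if yours dims too, lengthen exposures and match the controls.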